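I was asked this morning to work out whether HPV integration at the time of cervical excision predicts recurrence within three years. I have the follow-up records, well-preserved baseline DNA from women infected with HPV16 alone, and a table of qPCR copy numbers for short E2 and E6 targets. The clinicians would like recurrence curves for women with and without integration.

My curves depend on getting those groups right. The E2 assay sees only disruptions touching its own amplicon, so roughly one in four women with integration could land in my comparison group, blurring any difference.

Before modelling, I'll retest the DNA with five 1–2 kb amplicons laid end to end from E1 through L1, including both late genes. I'll divide each count by a length-matched E6/E7 count and take the minimum. Anything at or below 0.9 provisionally indicates integration, provided intact controls stay above that. The remaining women get the label "presumed episomal."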